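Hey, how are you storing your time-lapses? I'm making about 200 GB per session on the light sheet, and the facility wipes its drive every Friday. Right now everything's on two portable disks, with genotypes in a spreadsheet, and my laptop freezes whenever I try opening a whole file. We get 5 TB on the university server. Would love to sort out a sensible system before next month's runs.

I'd make the university server the master copy, keep a second copy elsewhere, and use the portable disks only for transport or working copies. At 200 GB each, 5 TB holds just 25 sessions before any processing, so ask IT now whether it's backed up and what archive storage costs. If they have no archive, a 16 to 20 TB desktop drive is a cheap second copy, while a NAS makes more sense if several people need one.

Transfer on the day you image, ideally straight from the facility over a wired connection. A session takes roughly 30 to 60 minutes on gigabit Ethernet. Use rclone or Globus with checksum verification, and set a Thursday reminder to confirm that both copies exist. Start by copying over the two disks you have now.

Give each session a folder named with the date and an experiment ID, containing separate raw and analysis folders, and make the raw one read-only. Your spreadsheet is fine. Keep it on the server, with one row per specimen giving the ID, genotype, treatment, voxel size, time interval, path and whether the movie is usable. Put the same details in a text file beside the data.

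Your laptop is most likely freezing because it's trying to load everything into memory. For a quick look, open files in Fiji through Bio-Formats with "Use virtual stack" ticked. For regular browsing, convert to a chunked, multiresolution format with lossless compression: BigDataViewer HDF5 if you work in Fiji, or OME-Zarr if you prefer Python and napari. Run fusion, deconvolution and tracking on a facility workstation or the cluster.

Also save a small maximum projection movie of every run, since that's what you'll open most often. Cropping tightly at acquisition and deleting intermediates you can regenerate will stretch your quota considerably. Before next month, take one existing session through the whole process, including restoring it from the backup.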